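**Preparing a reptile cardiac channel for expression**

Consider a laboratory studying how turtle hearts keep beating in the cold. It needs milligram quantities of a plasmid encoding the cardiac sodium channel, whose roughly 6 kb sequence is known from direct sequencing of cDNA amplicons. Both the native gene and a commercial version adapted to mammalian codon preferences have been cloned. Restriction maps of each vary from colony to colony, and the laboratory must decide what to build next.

Maps that vary among clones suggest that the insert is rearranging during bacterial growth. Conventional codon optimization is not a dependable cure, because a sequence selected for good translation may still contain features that E. coli tolerates poorly.

The next construct should have nucleotide divergence as its explicit goal. Each native codon is replaced by its least similar synonym, and ties are resolved away from the failed commercial sequence. New repeats, promoter-like motifs, extremes of GC content and clusters of rare codons are then removed. Candidates are ranked by the following measure:

Identity = bases matching the native sequence ÷ coding length

The lowest practical value is preferred, since no safe threshold is known. Once the translation is confirmed to be unchanged, the gene is synthesized without further optimization by the vendor.

This remedy rests on limited experience with poison frog muscle channels and must be verified for a turtle gene. The plasmid should be regrown, and each large preparation digested and sequenced completely. Function is assessed separately against mock-transfected cells, because stability does not ensure strong expression.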